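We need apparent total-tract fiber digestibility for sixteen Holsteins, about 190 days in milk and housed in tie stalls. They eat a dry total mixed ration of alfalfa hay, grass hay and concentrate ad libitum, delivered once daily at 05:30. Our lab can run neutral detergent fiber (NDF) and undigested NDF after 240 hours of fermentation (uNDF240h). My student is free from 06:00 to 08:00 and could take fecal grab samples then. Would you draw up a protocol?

The most useful change is to your student's hours. With this feeding routine, fecal uNDF240h tends to be lowest 0–4 hours after delivery and near its peak at about 12 hours. It varies proportionally more than fecal NDF, so calculated digestibility rises and falls with it. Your morning window would probably read low by roughly one to three percentage points, and adding cows or days would preserve that bias.

1. Keep delivery at 05:30, and sample the ration on each of three collection days.
2. If you can visit once daily, collect feces from every cow at 13:30, eight hours after feeding, on all three days.
3. If you can visit twice, collect instead at 17:30 and at the next 05:30 delivery. These 12- and 24-hour samples roughly offset each other when averaged. Do not use 17:30 alone, because it will probably read high.
4. Dry and grind the samples, then pool equal dry weights by cow. If you use the pair and want an approximate daily range, keep the two times separate and take their difference.
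5. Measure NDF and uNDF240h in feed and feces on a dry matter basis.
6. For each cow, calculate NDF digestibility (%) = 100 × [1 − (diet uNDF240h / fecal uNDF240h) × (fecal NDF / diet NDF)].
7. Check the schedule in several cows by also sampling every three hours around the clock on those days and pooling equal dry weights by cow. If the within-cow differences between shortcut and composite consistently share one sign, change your sampling time.
8. Report collection times as hours since feeding. Do not adjust results by the rough bias given above, which is not a correction factor.

The check matters because these times rest on limited evidence and have not been verified against total fecal collection. If you switch to silage or add a second feeding, measure the daily curve before choosing times again.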